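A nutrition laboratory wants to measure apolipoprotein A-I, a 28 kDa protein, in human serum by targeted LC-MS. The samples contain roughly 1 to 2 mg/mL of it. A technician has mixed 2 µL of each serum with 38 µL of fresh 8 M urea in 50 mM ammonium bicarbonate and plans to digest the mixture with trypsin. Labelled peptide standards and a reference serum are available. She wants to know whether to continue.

**Question 1. When would buffer and urea be a poor choice for a small serum protein?**

They are a poor choice when the target is so scarce that abundant proteins must first be precipitated with acetonitrile. That separation needs plain water as the diluent and about 60% acetonitrile, so that albumin comes down while small proteins stay dissolved. Added salt makes the targets precipitate at lower solvent percentages, and they are discarded with the pellet. Urea may keep albumin dissolved, and the acetonitrile already supplies partial unfolding.

**Question 2. Does that concern apply to these samples?**

It does not. At 1 to 2 mg/mL, apolipoprotein A-I is itself an abundant serum protein, about a million times more concentrated than a marker at 1 ng/mL. Its peptides are readily measured in a digest of whole serum. With no solvent precipitation, there is no pellet to lose it in. Urea usefully unfolds the proteins, and the bicarbonate holds a pH suited to trypsin. She should continue as planned.

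**Question 3. How should she finish the measurement?**

1. Add dithiothreitol to 5 mM and incubate for 30 minutes at 37 °C. Avoid stronger heating, which promotes carbamylation by urea.
2. Cool, add iodoacetamide to 15 mM, and leave for 30 minutes in the dark.
3. Dilute to 400 µL with 50 mM ammonium bicarbonate, bringing urea below 1 M.
4. Add the labelled peptides and 3 µg of trypsin, and digest overnight at 37 °C.
5. Acidify with formic acid, desalt on C18, dry, and redissolve for LC-MS.
6. Convert the ratios of unlabelled to labelled peak area into concentrations using reference serum calibrators digested alongside the samples.

She should include replicate digests of a serum pool to check that digestion is consistent.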